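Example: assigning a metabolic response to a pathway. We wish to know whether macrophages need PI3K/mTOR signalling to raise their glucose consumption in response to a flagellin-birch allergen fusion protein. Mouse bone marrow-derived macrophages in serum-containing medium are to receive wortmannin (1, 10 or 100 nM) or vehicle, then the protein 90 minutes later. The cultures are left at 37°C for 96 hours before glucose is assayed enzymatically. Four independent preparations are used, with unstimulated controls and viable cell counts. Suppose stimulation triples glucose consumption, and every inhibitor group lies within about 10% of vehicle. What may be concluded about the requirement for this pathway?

Let's draw the timeline. We add inhibitor once, add protein at 90 minutes, and then measure all the glucose consumed over 96 hours. For a negative result to exclude the pathway, it must have stayed blocked through most of that period.

Our doses look reasonable, since wortmannin inhibits PI3K at a few nanomolar and 100 nM should block it well initially. But does a single addition last? We might ask that about rapamycin over four days, but there is no rapamycin here, and wortmannin is far more fragile. Its reactive furan ring is attacked by amino acids and other nucleophiles in medium, giving a lifetime of roughly minutes to an hour or two. Much of it may be gone before we add the protein.

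Wortmannin binds covalently, so the inhibition outlasts the free drug. However, the cells make new PI3K, and signalling should recover over hours to roughly a day while the stimulus remains available. Suppose we completely prevented the extra consumption for 12 hours. At a steady rate, we would lose one eighth of the two extra units, taking a threefold response to 2.75-fold. That is only about 8% below vehicle, and the gap would be smaller if most consumption came late. So even an absolute requirement could give our result. Viable counts address cell loss, but tell us nothing about continued inhibition.

We also have to separate the two kinases. At these concentrations wortmannin mainly targets PI3K, and mTOR can receive other inputs, so even sustained PI3K inhibition would not exclude mTOR.

We can conclude only that a single wortmannin pretreatment did not appreciably change 96-hour glucose consumption. The pathway requirement remains open, most likely because the block wore off. We should repeat with a stable PI3K inhibitor such as pictilisib and, separately, rapamycin or an mTOR kinase inhibitor, measuring glucose at earlier intervals and confirming that phospho-Akt and phospho-S6 stay suppressed as appropriate.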